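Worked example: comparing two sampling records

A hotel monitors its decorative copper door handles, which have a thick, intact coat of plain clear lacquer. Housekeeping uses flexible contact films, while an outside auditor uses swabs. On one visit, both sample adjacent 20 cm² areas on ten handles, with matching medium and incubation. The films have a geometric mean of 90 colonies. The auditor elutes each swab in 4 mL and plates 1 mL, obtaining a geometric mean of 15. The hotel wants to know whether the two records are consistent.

The first question is whether the organisms have been in contact with copper. On the bare metal, direct plating can exceed swabbing by 100–1,000 times, apparently because injured cells recover on gel but are lost to the stresses of rubbing and elution. Recovery figures from inert materials then cease to apply. These handles, however, are sealed under intact lacquer. The bacteria rest on an inert coating, so the ordinary comparison is appropriate.

The calculation has five steps.

1. Scale the swab result to the whole sample. One quarter of the liquid was plated, so the total is 15 × 4 = 60 colony-forming units (CFU). Comparing the raw counts of 90 and 15 would exaggerate the difference.

2. Express both results per unit area. The films give 90 ÷ 20 = 4.5 CFU/cm², and the swabs give 60 ÷ 20 = 3.0 CFU/cm².

3. Find the difference on a logarithmic scale. Here log10(90) − log10(60) is about 0.18, corresponding to a ratio of 1.5.

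4. Estimate its uncertainty. Calculate the same log difference for each handle, take the standard deviation of the ten values, and divide by the square root of ten. The 95% confidence interval is the mean difference plus or minus 2.26 times this standard error. Raising ten to the power of each limit gives the interval for the ratio.

5. Interpret the ratio. A swab leaves some cells on the surface and retains others in its fibres, so a factor of 1.5 is unremarkable.

The records are consistent with normal differences in collection. The hotel can continue with both programmes, labelling each result by method and following the trend within each. Applying a hundredfold allowance because the handles are made of copper would greatly overstate their contamination.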